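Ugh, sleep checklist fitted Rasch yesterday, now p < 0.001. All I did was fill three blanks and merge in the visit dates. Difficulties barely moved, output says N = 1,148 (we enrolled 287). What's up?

Your merge has duplicated people. 1,148 is exactly 4 times 287, so each person's checklist has almost certainly been copied onto four visit rows. Copying everyone equally leaves the difficulties where they were, but roughly quadruples the fit chi-square and halves the standard errors, so trivial misfit becomes highly significant.

To confirm, count rows per ID and check that the answers are identical within each person. Then refit from the file as it was before the merge, or keep one row per ID. If you need the dates, select the visit at which the checklist was given, or reshape them to one row per person before joining. Don't deduplicate on answers alone, since different people can share a pattern. If answers differ within an ID, you've pulled in real repeat assessments, so use one visit each, usually baseline.

With N back at 287, yesterday's fit should return. Three filled blanks are very unlikely to matter, but set them back to missing to reproduce it exactly. A row count check after each merge will catch this next time.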